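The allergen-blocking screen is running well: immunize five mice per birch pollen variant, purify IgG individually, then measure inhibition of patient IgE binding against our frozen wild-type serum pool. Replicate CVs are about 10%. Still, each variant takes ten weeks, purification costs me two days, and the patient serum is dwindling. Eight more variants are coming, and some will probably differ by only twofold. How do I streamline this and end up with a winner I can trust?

Run all eight variants in one cohort with fresh wild-type mice, screen serum without purifying, and confirm the best two or three in another cohort. Variation between mice probably dwarfs your 10% assay CV, so five mice can shortlist but won't reliably resolve twofold differences.

1. Validate serum first on archived samples spanning weak to strong blocking. Heat it at 56 °C for 30 minutes to inactivate mouse IgE, and compare rankings with purified IgG, using naive serum as background. If it interferes, purify in 96-well protein G plates.
2. Randomize five mice to each variant and to wild type. The frozen pool only controls for assay drift, and potency can shift between identically immunized cohorts, even per microgram of specific IgG, possibly enough to create or hide a twofold difference. The size in your system is unknown, so run fresh and frozen wild type together to gauge it. If variants arrive separately, use two batches, each with wild type.
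3. Save patient serum with half-area or 384-well plates and the highest dilution that gives a solid signal. Reserve the confirmation aliquots now.
4. Titrate one equal-volume pool per variant and drop only clear losers. Then test the remaining mice individually, since one strong responder can carry a pool, and compare log ID50s.
5. Size the confirmation from your existing variation between mice. Detecting twofold with 80% power takes about 8 per group if the log10 SD is 0.2, or 17 if it's 0.3. Include wild type and your best earlier variant, whose ranking is still provisional.

Test finalists blind against several individual patients' sera, because epitope recognition varies. If two still tie, take the one with lower IgE reactivity or easier production.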